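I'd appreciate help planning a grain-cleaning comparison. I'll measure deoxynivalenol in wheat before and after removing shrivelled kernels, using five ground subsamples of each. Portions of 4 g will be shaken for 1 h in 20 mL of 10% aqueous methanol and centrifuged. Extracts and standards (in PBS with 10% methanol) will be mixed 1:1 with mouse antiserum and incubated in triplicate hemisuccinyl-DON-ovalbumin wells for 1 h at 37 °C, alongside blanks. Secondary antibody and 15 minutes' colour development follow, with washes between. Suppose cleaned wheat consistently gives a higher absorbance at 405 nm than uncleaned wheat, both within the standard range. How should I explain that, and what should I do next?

I start from the competition: deoxynivalenol (DON) in the extract keeps antibody off the coated well, so less DON gives more colour. Shrivelled kernels tend to carry the most DON, so removing them should raise absorbance.

If that reading proved wrong despite good blanks and standards, I would suspect the wheat matrix, which neither contains. Uncleaned extract would have to suppress binding more than cleaned extract for reasons unrelated to DON. But both come from the same wheat, extracted identically and diluted about tenfold by the time they reach the well. I would expect a mostly shared bias in concentration, with little chance of a false direction.

The antiserum might also recognise acetylated or glucosylated DON. Those forms generally accompany DON in damaged kernels, so they could alter the estimate but are unlikely to reverse the comparison.

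I would therefore explain the higher absorbance as cleaning having lowered DON. Next I would interpolate each subsample on a four-parameter standard curve and multiply µg/mL by 5 mL/g to get mg/kg. The 1:1 mixing needs no correction because the standards share it. I would calculate percentage reduction from those concentrations, check spike recovery in both wheats, and record the mass removed. For a regulatory decision, I would confirm the level chromatographically.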